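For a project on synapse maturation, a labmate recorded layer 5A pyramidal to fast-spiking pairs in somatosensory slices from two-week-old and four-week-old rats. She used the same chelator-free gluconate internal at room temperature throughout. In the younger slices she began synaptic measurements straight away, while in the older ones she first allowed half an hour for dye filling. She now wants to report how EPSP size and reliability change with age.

Age is confounded with time spent in whole-cell mode. Omitting chelator does not protect this synapse: washing internal into the pyramidal cell appears to make release more likely. Within 20–30 minutes, responses approach double their original size, fail less often and show a reduced paired-pulse ratio. Her older pairs had time to undergo that change before measurement began, which could conceal or even reverse a developmental difference.

At each age, she should note both break-in times and stimulate from the outset, giving spike pairs every 7–10 seconds for about 50 minutes. She should then compare ages within the first ten minutes and within the last ten, checking that any difference holds in both.

She also needs to confirm which cell sets the clock. Polyamine washout from the interneuron is a familiar explanation, but mechanisms transfer poorly when the same cell pairing in layer 2/3 shows no drift. After at least 45 minutes, she should give a held interneuron a new pyramidal partner and, separately, give a held pyramidal cell a new interneuron. She should align recordings to the cell whose replacement renews the growth.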